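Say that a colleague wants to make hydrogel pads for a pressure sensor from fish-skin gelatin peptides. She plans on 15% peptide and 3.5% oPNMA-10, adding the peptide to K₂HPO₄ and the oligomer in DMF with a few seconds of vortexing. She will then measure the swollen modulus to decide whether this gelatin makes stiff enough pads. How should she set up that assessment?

She should compare mixing orders before judging the gelatin, with a peptide and phosphate premix as her first choice. The reasoning runs as follows.

A modulus reflects both the ingredients and their preparation. With K₂HPO₄, briefly mixing gelatin peptide into base and oligomer can give a weaker gel than premixing does. Whether fish-skin peptides respond this way is unknown. A low reading from her plan alone therefore could not separate an unsuitable gelatin from an unsuitable procedure.

Separating them requires changing the order at fixed composition. For each of three pads, she should mix 160 µL of 37.5% peptide with 40 µL of 0.87 M K₂HPO₄ for at least 30 s, until clear, then add 200 µL of 7% oligomer. Three more follow her original order, and three use the organic base NMPO as a reference.

Matching swollen stiffness throughout means either order is fine. Weakness in both phosphate sets calls for revisiting base dose and cure time. If premixing beats direct mixing, she should judge the gelatin on the premixed pads.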